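A cell biologist would naturally assume that empty delivery particles do nothing. Yet lipid-protein nanodisks can increase mouse blood progenitor numbers with no cargo aboard, for unknown reasons. Testing loaded disks against buffer therefore flatters the cargo. In general, an agent's supporting parts can contribute to its apparent specific effect.

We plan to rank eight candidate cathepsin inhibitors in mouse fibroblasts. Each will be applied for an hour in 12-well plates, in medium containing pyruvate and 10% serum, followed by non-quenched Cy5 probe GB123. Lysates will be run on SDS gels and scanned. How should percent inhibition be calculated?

The probe also has a working part and supporting parts, so match the roles.

| Delivery experiment | Labeling experiment |
|---|---|
| Cargo | Reactive warhead |
| Empty disk | Nonreactive amide analog GB125 |
| Growth without cargo | Fluorescence without reaction |

Signal that needs no enzyme would remain after inhibition, making good compounds look weak.

The particular fact to learn is that GB123 and GB125 both label serum albumin strongly near 66 kDa, whereas quenched GB119 does so weakly. The signal survives SDS-PAGE, and why is unknown.

Include a GB125 lane at the same 1 µM as GB123, and a reference pretreated with 50 µM JPM-OEt inhibitor. Select bands at roughly 24–35 kDa that JPM-OEt suppresses and GB125 misses. For each band, calculate inhibition as 100 × (1 − treated/untreated).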